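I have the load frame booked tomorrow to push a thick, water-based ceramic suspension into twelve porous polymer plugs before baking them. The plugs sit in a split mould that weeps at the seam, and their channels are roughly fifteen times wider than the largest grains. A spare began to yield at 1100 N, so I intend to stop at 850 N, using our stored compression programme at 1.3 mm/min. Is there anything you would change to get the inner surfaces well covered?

Raise the crosshead speed to 100–200 mm/min and hold it right up to 850 N. At 1.3 mm/min, water has minutes to leave through the seam, which probably makes the suspension too stiff to enter even wide channels. You could reach the same load and still have nearly bare plugs. Rehearse on a spare, and correct any overshoot by lowering the stop trigger before you consider slowing down. Evidence for this range is limited, so try several speeds with identical load and baking, and choose one beyond which the washed, dried plugs gain no more mass.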